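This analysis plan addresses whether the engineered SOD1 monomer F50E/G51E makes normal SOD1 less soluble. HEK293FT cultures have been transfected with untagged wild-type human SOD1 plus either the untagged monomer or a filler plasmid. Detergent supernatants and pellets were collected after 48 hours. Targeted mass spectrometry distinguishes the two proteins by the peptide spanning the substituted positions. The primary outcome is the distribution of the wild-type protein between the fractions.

A protein's arrival in a pellet is informative when that protein would otherwise remain soluble. F50E/G51E fails this condition. Overexpressed without a tag in these cells, it approaches the insolubility of A4V SOD1 within two days, despite nearly normal folding in isolation and the diffuse appearance of human fusions. Its pellet signal alone could not show that something had recruited it.

Our outcome, however, is measured on untagged wild type, which scarcely sediments when expressed by itself. The monomer is only the treatment, and it contributes nothing to the wild-type peptide signal. We will therefore use the standard analysis.

1. We will scale wild-type peptide amounts to the full volume of each fraction.
2. We will divide the pellet amount by the supernatant amount for each culture.
3. We will compare monomer and filler conditions within each independent transfection and report the mean difference with its confidence interval.

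An increase will be interpreted as reduced wild-type solubility caused by co-expressing the monomer. We will make no claim about mixed aggregates.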